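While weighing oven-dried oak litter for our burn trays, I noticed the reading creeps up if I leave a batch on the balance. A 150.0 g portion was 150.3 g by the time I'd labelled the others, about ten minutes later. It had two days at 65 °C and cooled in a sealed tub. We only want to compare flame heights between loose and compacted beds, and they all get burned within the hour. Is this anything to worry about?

No, this is nothing to worry about. Oven-dried litter takes up water from the air, and 0.3 g on 150 g is only 0.2% moisture, far too little to show against the normal variation in flame height. Uptake slows with time, so even an hour in the open should add only around a percentage point or less.

Keep the litter in the sealed tub until you need it, and use the first stable reading as the mass. Alternate loose and compacted burns so that any slight gain affects both equally. Bed depth will matter much more, so fill to a marked line and measure it again just before lighting, because compacted oak leaves tend to spring back.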